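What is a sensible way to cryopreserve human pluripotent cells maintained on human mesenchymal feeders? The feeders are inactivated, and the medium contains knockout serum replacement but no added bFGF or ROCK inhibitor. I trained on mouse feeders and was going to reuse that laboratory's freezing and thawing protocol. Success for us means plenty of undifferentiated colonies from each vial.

Two habits from mouse feeders can work against you: freezing clumps and thawing into bFGF. On human mesenchymal feeders, Accutase single cells tend to yield more colonies than collagenase clumps. Added bFGF, although necessary on mouse feeders, inhibits their recovery.

Once the cultures have had several passages without bFGF, rinse with PBS and apply Accutase, 1 ml per well of a six-well plate, for around nine minutes at 37°C. Make a gentle single-cell suspension, dilute with 4 ml of medium, strain, count and centrifuge for five minutes at 200 × g. Freeze a well per vial with DMSO as usual. Revive on fresh mesenchymal feeders, omitting bFGF throughout.

This rests on little evidence, which neither separates enzyme from aggregate size nor covers EDTA. Test it against your old harvest using matched wells and triplicate platings. Score undifferentiated, alkaline phosphatase-positive colonies near day 12, and divide the mean by the share of a source well in each plating. Confirm pluripotency and karyotype afterward, since abnormal clones can be selected.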